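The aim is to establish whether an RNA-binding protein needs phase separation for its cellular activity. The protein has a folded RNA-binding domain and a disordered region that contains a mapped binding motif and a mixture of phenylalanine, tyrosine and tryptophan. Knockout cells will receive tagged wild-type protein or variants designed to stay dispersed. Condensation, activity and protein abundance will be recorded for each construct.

We will count each aromatic type outside the motif, replace only the most abundant with serine, and widen the substitution only if condensation persists. Rarer types will be mutated separately. Removing all aromatics together could destroy unrelated functions even with the motif spared, as happens with the tryptophans that support splicing in TDP43. The dispensable type must be found anew for each protein. At matched expression, one active, noncondensing variant will argue against a requirement. An inactive variant that still condenses will suggest another role, and losing both properties will be considered ambiguous.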